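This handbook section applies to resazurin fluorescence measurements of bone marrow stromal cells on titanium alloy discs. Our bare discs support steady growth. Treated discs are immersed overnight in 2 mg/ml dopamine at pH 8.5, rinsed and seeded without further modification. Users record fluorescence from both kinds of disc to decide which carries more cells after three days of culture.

1. Read at 6, 24, 48 and 72 hours. Polydopamine aids attachment but slows division on contact, so an early reading alone misleads.
2. Subtract cell-free disc blanks and divide treated by bare values at each time. Expect a ratio above one initially and below one over 24–72 hours.
3. Divide fluorescence by DNA-based cell number. An unchanged result shows that the deficit reflects fewer, normally active cells, which does not itself establish toxicity.
4. Check division with EdU in a pilot, because results elsewhere are mixed.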